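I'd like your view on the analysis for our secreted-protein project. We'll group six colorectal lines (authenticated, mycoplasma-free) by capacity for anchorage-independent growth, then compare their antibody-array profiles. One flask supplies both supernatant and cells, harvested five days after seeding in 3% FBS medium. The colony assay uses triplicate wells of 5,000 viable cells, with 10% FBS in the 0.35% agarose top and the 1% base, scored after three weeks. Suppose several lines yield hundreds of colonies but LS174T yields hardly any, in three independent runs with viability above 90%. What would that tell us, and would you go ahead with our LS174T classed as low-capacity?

Hundreds of colonies from other lines would show that the agarose, serum and pouring temperature can support growth. Authentication and mycoplasma testing remove two more explanations, and three independent runs make a handling accident unlikely. Three weeks is also ample for a line that normally proliferates as quickly as LS174T.

What gives me pause is the state of the cells going in. Soft agar reads as a test of anchorage independence when the inoculum is actively growing and able to form colonies from single cells, so that attachment is the main thing withheld. These cells have spent five days in 3% serum, a schedule suited to collecting supernatant. Depending on the line, they may be crowded, nutrient-depleted or largely arrested. LS174T is a mucin-producing line that grows in tight clusters, and it could also be more differentiated by then, or tolerate dissociation poorly. Viability above 90% shows that membranes are intact, but says little about capacity for repeated division.

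The 10% serum in both layers might allow full recovery, although cells must make that recovery while isolated and suspended. Repeating the same harvest would reproduce any resulting bias, and the other lines need not share the sensitivity. Using one flask does match the phenotype to the secretome, but a stress response could then both suppress colonies and alter secreted proteins, creating a convincing false association. Since LS174T is readily tumorigenic, a near-zero count deserves some suspicion, and with six lines one misplacement could drive the comparison.

The result would tell me that this stock forms few colonies after this preparation, and I would hold the low-capacity label for one comparison. I would plate day-five cells alongside log-phase cells from 10% serum, each in agarose and sparsely on plastic. If both clone on plastic but fail in agarose, I would accept the label. If log-phase cells grow well in agarose, I would regroup all six lines using log-phase inocula. If poor cloning on plastic leaves the agarose failure uninterpretable, I would keep LS174T out of the grouped analysis.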